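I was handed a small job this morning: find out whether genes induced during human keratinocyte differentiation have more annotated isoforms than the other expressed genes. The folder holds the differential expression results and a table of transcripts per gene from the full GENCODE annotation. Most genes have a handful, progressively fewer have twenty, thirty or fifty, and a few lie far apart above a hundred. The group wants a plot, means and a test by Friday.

Can I average these counts as they stand? That would be a problem if the annotation kept only a fixed number of transcripts per gene. The distribution would then end abruptly, often with a heap of genes on the last value, and that value would mean "at least this many". Ensembl's release 112 salmon annotation appears to stop at ten, for instance.

My table already covers the full annotation, and it dwindles to a few widely spaced large counts. There is no ceiling here, so I have no reason to set the top genes aside. Doing so would just discard information.

I will plot the whole range and calculate ordinary means with every eligible gene included. My background will be the remaining genes that passed the same expression filters. For the comparison, I will use one permutation Wilcoxon test, shuffling labels among genes of similar expression. The caption will say "annotated isoforms", since a catalogue does not tell me how many these keratinocytes actually make.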